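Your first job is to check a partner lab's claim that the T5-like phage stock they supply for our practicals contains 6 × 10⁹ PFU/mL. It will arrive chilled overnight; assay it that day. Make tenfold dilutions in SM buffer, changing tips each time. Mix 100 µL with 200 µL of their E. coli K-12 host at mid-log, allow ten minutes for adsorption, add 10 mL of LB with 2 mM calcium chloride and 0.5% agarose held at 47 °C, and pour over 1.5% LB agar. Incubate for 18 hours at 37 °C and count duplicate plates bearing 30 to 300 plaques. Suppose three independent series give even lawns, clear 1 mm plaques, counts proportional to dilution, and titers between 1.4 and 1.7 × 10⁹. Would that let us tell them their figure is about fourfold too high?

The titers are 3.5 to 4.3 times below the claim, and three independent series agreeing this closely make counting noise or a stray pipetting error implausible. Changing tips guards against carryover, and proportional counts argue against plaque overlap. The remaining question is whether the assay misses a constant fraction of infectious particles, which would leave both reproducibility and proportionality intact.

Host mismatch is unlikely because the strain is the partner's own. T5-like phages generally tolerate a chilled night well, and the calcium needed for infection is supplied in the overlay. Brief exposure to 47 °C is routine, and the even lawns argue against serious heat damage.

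The gel is another condition shared by every plate, and nothing in the results tests it. Its job is to restrain phage enough to keep plaques separate while letting each become visible. Agarose sets more firmly than ordinary agar at the same percentage, so a familiar concentration does not guarantee a suitable gel. Plaques of 1 mm fit restricted spread, but they could equally be normal for this phage.

Whether firmness lowers the count as well as the diameter cannot be reasoned out from these plates. It has been found experimentally that it can, and that 0.5% agarose may reveal only about a quarter of the plaques obtained in 0.3% agar. That knowledge rests on few phages, so the loss needs measuring for this stock.

These results would therefore not justify saying that the claim is fourfold too high. Plate the same dilutions that day in 0.3% ordinary agar beside the agarose, with 10 mL overlays and everything else unchanged. Include 0.2% agar, allowing extra setting time, to confirm that counts have levelled off. A plateau near 6 × 10⁹ PFU/mL would support the partner. A plateau near 1.5 × 10⁹ would justify reporting a shortfall in the stock as received, with the overlay recipe stated.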